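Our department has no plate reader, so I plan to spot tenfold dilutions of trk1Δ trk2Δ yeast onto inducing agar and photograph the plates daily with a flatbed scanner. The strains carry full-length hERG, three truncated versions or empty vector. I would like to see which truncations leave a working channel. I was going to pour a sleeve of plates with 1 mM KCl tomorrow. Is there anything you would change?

A spot reveals channel activity only where the channel permits growth and the host alone cannot manage. For hERG, expect that around 5–10 mM KCl. At 1 mM, even the intact channel should fail.

Pour plates at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM, and spot washed hERG and vector cells side by side. Test your truncations where hERG grows best just below the vector's growth threshold. Agar can contribute potassium, and labs report mixed results, so confirm that separation on your own plates first.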